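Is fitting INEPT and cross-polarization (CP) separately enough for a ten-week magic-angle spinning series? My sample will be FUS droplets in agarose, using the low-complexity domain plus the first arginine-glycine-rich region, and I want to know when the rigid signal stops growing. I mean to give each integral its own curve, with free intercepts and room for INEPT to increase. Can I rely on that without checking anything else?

Yes, for locating the CP plateau, allowing about 10% between sessions. Independent curves are right because this fragment's INEPT strengthens over weeks and can continue after CP settles.

Interpreting INEPT takes more. Since labs get differing results, compare your own referenced fresh, two-day and five-week integrals at identical settings, weighing the rotor each time. No fit can exclude proteolysis as the source of an increase. Freeze some starting protein now, and if INEPT grows beyond session error, run it beside the final rotor contents on a peptide-resolving gel.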